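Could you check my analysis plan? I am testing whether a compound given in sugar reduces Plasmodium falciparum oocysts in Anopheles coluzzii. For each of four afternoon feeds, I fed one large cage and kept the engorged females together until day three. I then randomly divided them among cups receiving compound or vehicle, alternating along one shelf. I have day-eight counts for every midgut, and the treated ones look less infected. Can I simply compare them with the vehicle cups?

Your females shared one cage until day three, so both groups had the same light before, during and after the meal. That matters because darkness from a few hours before feeding until the next morning can raise oocyst prevalence and intensity, even with the same feeding hour and similar meal sizes. A lit treatment group can then look protected beside dark controls. Your groups did not exist during that window, and they shared a shelf afterwards, so go ahead with the ordinary comparison.

1. Fit a binomial model to infection status and a negative binomial model to counts, adding zero inflation if needed. Make treatment a fixed effect, with feed and cup as random effects.
2. Inspect the treatment difference within each feed.
3. Calculate efficacy as 100 × (1 − treated/control) for both prevalence and mean count, since prevalence saturates in heavy infections.
4. Report the control values, looking for at least 50% prevalence and five oocysts per midgut.

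You need no lighting term or extra feeds to interpret this difference.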